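Can closing a route into a cell leave more material inside? In uridine uptake assays, blocking background transporters more thoroughly can raise the control reading. The route runs both ways, and uridine is possibly trapped, including some that the cell already had. A large pool can therefore signify slow departure as easily as brisk supply.

**Worked case**

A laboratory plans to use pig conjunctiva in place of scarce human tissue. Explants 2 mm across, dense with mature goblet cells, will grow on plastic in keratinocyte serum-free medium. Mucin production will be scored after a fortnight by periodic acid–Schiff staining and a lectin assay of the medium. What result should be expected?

Both readings count material regardless of when it was made, and a pool that drains slowly stays visible after its supply ends. Mucin made in the living pig corresponds to the cells' own uridine. No blocker is needed to retain it, because goblet cells are built for storage. Positive readings are therefore plausible, but could overstate production.

Human conjunctival outgrowths grown this way continue to stain for MUC5AC and shed mucin once the transcript is beyond detection and little intact protein survives. Inherited reserves may be responsible. Whether pig cells do likewise, and how soon, has to be measured.

Set aside fresh epithelium from each eye as the baseline, and sample outgrowths, without explants, at 7 and 14 days. With reagents verified for pig, track MUC5AC mRNA, its high-molecular-weight protein, and both cellular and released mucin, keeping collection periods equal and normalizing mucin to cell protein. A producing culture should sustain all four. Reject one that keeps its stain while its transcript disappears.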